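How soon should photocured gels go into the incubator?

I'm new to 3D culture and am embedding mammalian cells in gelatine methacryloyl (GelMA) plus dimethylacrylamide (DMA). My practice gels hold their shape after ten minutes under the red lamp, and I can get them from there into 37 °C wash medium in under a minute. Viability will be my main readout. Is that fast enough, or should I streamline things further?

The standard advice is to work quickly and wash warm, but it assumes that chemical exposure ends once the gel is solid. After a cure like yours, the bulk of the DMA may be unreacted. Warm medium heats the gel faster than it extracts the monomer, and warm cells are far more vulnerable to it.

Put your effort into temperature instead. Keep DMA around 2% or lower, add fresh cells to cooled, still-liquid ink, and run the lamp inside a 4 °C enclosure. Keep the gels there for one or two washes of ten minutes, each with roughly 3 mL of chilled medium per 50 µL gel. They go into the incubator after a further medium change.

Curing is slower in the cold, so make sure a practice gel lasts an hour at 37 °C. Some GelMA recipes also end up stiffer after prechilling, so hold that time constant and measure the modulus.

This has little testing across cell types. Compare it with your current routine immediately, the next day and after a week.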